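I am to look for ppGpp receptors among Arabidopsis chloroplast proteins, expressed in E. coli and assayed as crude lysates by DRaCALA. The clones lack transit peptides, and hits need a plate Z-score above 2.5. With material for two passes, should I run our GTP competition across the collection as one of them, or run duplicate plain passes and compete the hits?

The second option lets one threshold decide what gets a different test, and thresholds shortchange true cases with small signals. Judging mammary progenitors by visible growth similarly misses those making little clones, which emerge when every well is replated.

My lysates contain bacterial GTP-binding proteins, whose signal could conceal a selective plant receptor. That explanation is only probable even for pppGpp, so for this collection it remains a suspicion.

I'll take the first option, since competitor can discover binders too. A pilot should show GTP lowering empty-vector and GTPase signals while preserving a known selective binder; otherwise I'll titrate it. Then I'll screen everything with and without 100 µM GTP, score the passes separately, and keep wells above 2.5 in either.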